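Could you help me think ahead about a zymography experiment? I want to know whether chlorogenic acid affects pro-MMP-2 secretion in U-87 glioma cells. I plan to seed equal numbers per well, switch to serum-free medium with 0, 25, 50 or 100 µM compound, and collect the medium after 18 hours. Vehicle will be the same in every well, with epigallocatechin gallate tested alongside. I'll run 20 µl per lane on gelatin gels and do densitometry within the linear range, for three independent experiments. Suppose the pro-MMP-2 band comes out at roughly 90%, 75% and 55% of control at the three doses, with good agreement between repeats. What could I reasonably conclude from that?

Let's start with what the band represents. We load equal volumes from equally seeded wells and stay in the linear range, so intensity tracks the pro-MMP-2 that accumulated per well over 18 hours.

Could we simply have fewer living cells? To explain a band at 55%, we would need to lose nearly half the secreting capacity averaged over the whole incubation, which means killing about half the cells early or even more of them later. U-87 cells tolerate overnight serum withdrawal well, and chlorogenic acid is generally a weak cytotoxin at these concentrations. Polyphenols can generate peroxide in medium, so a small loss at 100 µM is possible, but death on that scale is unlikely and would be obvious as rounding and detachment at collection. Slower division can contribute little in 18 serum-free hours.

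Could compound carried over in the sample inhibit the enzyme in the gel? We separate the two by SDS electrophoresis and then wash the gel before development, so a reversibly bound small molecule will be gone. Direct inhibition is therefore a poor explanation for the weaker band.

We can reasonably conclude that chlorogenic acid reduces pro-MMP-2 secretion, measured as accumulation in the medium, in a dose-dependent way, by about 45% at 100 µM. Epigallocatechin gallate gives us a comparison of potency, and a viability reading from the same wells would cheaply document that the cells stayed healthy. The result does not tell us whether synthesis or export is the affected step, or whether invasion is reduced.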